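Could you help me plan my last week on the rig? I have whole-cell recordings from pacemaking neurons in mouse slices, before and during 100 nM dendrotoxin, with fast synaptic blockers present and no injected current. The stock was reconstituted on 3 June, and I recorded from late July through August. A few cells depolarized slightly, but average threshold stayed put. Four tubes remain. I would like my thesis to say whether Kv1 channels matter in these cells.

Use the first tube to find out whether your toxin works. Every recording used stock well over four weeks old, and dendrotoxin may deteriorate that quickly even in the freezer. The time limit is only loosely supported, so a direct test should decide.

On Monday, apply it to Purkinje cells through your usual perfusion system, leaving out the inhibitory blocker. Increased spontaneous inhibitory currents would support your summer's data. Otherwise, dissolve a new vial, verify it, and treat those data as inconclusive.

Spend the remaining days on your own neurons with active toxin and all blockers restored. Measure spontaneous rate at zero current, then add steady current until the interspike voltage returns to baseline. Your present protocol omits this, so sodium channel inactivation could be cancelling a threshold decrease of only 1.5 to 4 mV. Collect at least 50 spikes per condition, align their peaks, average them, and measure threshold where dV/dt reaches 10 V/s.

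In the thesis, show individual cells, confidence intervals, stock ages and the outcome of Monday's control.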